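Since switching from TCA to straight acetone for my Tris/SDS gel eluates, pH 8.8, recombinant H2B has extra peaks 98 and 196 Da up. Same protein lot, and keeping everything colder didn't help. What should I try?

Go back to TCA. At pH 8.8, acetone can condense to mesityl oxide, which adds covalently to proteins in 98.07 Da steps, the likely source of your peaks. Cold and shorter incubations don't reliably prevent this. Your TCA method kept things acidic.

Add one-third volume of 100% (w/v) TCA, leave on ice for 30 minutes, then spin at 10,000 g for 10 minutes at 4 °C. Wash the acidic pellet twice briefly with fresh, ice-cold acetone, and dry it before adding any basic buffer. Use fresh eluate, since existing adducts are unlikely to come off, and run an acetone-precipitated aliquot alongside.

If you must avoid TCA, try bringing the eluate to pH 5 to 6 with acetic acid before adding acetone, checking on paper because Tris resists the change. Methanol/chloroform/water is a poor substitute, as it can cause heavy histone losses.

If the peaks remain, check whether they measure 97.97 Da or vanish with more source energy. That would indicate sulfate or phosphate adducts, which need better washing or desalting.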